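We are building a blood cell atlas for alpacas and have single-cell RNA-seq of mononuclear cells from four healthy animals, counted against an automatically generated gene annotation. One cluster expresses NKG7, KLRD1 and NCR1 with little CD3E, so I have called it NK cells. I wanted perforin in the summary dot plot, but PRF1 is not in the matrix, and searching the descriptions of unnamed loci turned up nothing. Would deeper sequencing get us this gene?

Before buying more reads, check whether perforin is being counted under another gene's name. Automated annotation can assign a valid but unrelated symbol, as seems to have happened to horse tryptase, which one annotation calls RET. Text searches miss such errors if the description is also wrong, and extra depth cannot fix them. I do not know that this has happened in your reference, but you can test it.

1. Keep your NK definition, since it does not depend on perforin.
2. Run `FindMarkers(obj, ident.1 = "NK", only.pos = TRUE)` and sort by fold change. Pick out strong markers whose names make little sense in a cytotoxic lymphocyte, however familiar those names are.
3. Extract their proteins from your exact reference and align them with human perforin. This is the deciding step. Expect roughly 550 residues, with extensive homology covering the MACPF and C2 domains.
4. If one matches, confirm that its expression overlaps NKG7, then plot it as perforin with the annotated symbol in parentheses.

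If nothing matches, investigate a missing gene model or filtering.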